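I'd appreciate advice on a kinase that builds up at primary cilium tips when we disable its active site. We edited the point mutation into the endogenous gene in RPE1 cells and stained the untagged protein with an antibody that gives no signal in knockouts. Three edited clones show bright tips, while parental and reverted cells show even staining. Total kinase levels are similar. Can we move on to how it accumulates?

Yes, go ahead. Accumulation seen only in a mutant needs checking with another tag when it comes from a fluorescent fusion, especially an overproduced one, since the tag might hold the protein where it concentrates. You are staining untagged kinase made from its own gene, so there is no tag to do that.

Begin by quantifying the images you have. Draw profiles from base to tip, and calculate (tip − background)/(shaft − background) using mean intensities. Summarize by clone, and record cilium length in case the mutation changes it.

Then co-stain for an intraflagellar transport component such as IFT88. If it also collects at mutant tips, examine whether the machinery turns around or returns poorly. If its distribution is normal, concentrate on the kinase's own delivery, retention and loading for return.

Follow up with live imaging of a transport marker in mutant and reverted cells, measuring train speed and frequency in each direction from kymographs. You can already report that the mutation causes the kinase to accumulate at tips.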